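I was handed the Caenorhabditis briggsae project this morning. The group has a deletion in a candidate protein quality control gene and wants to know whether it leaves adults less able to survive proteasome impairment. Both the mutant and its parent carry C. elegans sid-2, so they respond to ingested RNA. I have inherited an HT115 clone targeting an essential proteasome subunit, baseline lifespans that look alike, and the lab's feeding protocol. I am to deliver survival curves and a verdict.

Above all, I need to find a knockdown strength that shortens the parent's life clearly but only a little. Our protocol uses 1 mM IPTG because it was written to eliminate gene function. If I remove nearly all proteasome activity, I doubt any quality control gene could help. Both strains could die on the same schedule, and I would wrongly call the candidate irrelevant.

So I will pilot 0.1, 0.25 and 1 mM on the parent and look for a drop in mean lifespan of about 15–20%. Anything approaching 40% risks burying the difference. I am borrowing those figures from sparse evidence on synthetase RNAi in C. elegans, so this species and clone need their own dose response.

To make the doses repeatable, I will start overnight cultures in LB with ampicillin at 50 µg/mL and tetracycline at 10 µg/mL, then drop the tetracycline when subculturing. Every induction will last three hours, and I will seed at a constant density. The stock plates contain 1 mM IPTG and could push silencing back up, so I will pour my own to match each culture. Animals will go on as young adults, which avoids arresting larvae.

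Once I have a suitable dose, I will take it and one adjacent dose into the real comparison. Each strain gets RNAi and an empty-vector control induced the same way. I will run a log-rank test between the treated strains and work out what share of life each loses: 1 − (mean on RNAi / mean on vector). I also need qRT-PCR on the subunit, because a mutant that simply silences more efficiently would look more sensitive.

If the curves fall early and together, my next move is less IPTG. If neither departs from its control, it is more. I will give a verdict only after comparing the strains under moderate stress.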